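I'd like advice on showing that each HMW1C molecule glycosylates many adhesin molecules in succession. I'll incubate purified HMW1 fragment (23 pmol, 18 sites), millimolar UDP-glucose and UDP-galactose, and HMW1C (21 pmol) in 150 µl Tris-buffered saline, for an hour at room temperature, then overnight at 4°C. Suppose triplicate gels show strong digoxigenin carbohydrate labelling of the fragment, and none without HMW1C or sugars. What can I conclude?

I'll follow the sugar from donor to band. Millimolar donor in 150 µl means at least 150 nmol, far more than the acceptor can take up. Most stays free or is hydrolysed and leaves during electrophoresis. Some could attach to HMW1C itself, so I'd want the two proteins resolved. The negative controls otherwise make a good case that sugar on the fragment was put there by the enzyme preparation.

Next I count where it can land. There are 23 pmol of fragment and 21 pmol of enzyme, or about 1.1 adhesin molecules per HMW1C. If every enzyme bound one fragment, modified it and never let go, about 90% of the fragment could still be labelled. That would look just like an enzyme moving freely between substrates, especially as denaturation would separate any stuck complexes before I saw them.

Do the 18 sites help? They provide 414 pmol of acceptor sites, or about 20 per enzyme, so high occupancy would demonstrate repeated sugar transfer. But all those transfers could occur on a single bound fragment. The stain is also uncalibrated, so a strong band gives me neither sugars per molecule nor the fraction of molecules modified. A small active fraction of HMW1C might be doing all the work, but nothing here measures that.

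I would conclude that HMW1C supports glycosylation of the fragment, but this experiment cannot show that each enzyme handles many adhesin molecules, however strong the labelling. To test that, I'd use a 100- to 1,000-fold excess of fragment, for example 23 pmol with 0.23 pmol HMW1C or less, and follow a time course. I'd quantify modified and unmodified fragment by intact mass spectrometry or a resolved gel shift. Finding many moles of modified fragment per mole of enzyme would establish successive turnover, averaged over the enzyme population.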